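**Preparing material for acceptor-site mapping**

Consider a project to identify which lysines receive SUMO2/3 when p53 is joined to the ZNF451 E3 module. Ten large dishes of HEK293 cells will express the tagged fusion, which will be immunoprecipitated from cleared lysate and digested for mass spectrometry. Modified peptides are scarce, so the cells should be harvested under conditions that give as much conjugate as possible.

Do not add MG132 by habit. Intended to protect conjugates, a 4-hour exposure at 20 µM instead diminishes the SUMO2/3 signal in this preparation. Because laboratories disagree on the effects of proteasome inhibition, first test drug against vehicle on a small scale. Use both standard and hot SDS lysis, the latter to include any insoluble conjugates, and divide immunoprecipitated SUMO2/3 signal by tag signal. A decline confined to standard lysis calls for hot SDS. Scale up with MG132 only if it raises the ratio, and otherwise harvest untreated cells.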